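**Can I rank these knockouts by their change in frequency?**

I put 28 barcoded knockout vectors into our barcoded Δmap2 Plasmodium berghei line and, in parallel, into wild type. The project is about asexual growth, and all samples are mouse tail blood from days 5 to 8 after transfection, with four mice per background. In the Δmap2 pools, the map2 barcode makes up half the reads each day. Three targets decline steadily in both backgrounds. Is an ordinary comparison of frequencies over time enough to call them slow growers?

**Best answer**

Yes, it is. The known worry with Δmap2 arises when it is crossed to males such as Δnek4 and followed through mosquitoes. Its barcode can then fall below half and fluctuate in oocysts and sporozoites, apparently because the deletion matters after fertilization. All your samples are blood from an asexual growth experiment, so fertilization never enters the measurement and you have no reason to change lines.

Divide each target's reads by the total target reads in that sample, leaving out the map2 barcode. For each mouse, fit log frequency against day, and compare the slope with those of knockouts known to grow normally, if your pool includes them. Otherwise, report growth relative to the pool. Treat mice as the replicates, and be wary of mutants that started below about 1%.

Your three targets also decline in wild type, which argues against their defects depending on the map2 deletion. Report them as candidate slow growers, and confirm those you wish to pursue with clonal knockouts.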